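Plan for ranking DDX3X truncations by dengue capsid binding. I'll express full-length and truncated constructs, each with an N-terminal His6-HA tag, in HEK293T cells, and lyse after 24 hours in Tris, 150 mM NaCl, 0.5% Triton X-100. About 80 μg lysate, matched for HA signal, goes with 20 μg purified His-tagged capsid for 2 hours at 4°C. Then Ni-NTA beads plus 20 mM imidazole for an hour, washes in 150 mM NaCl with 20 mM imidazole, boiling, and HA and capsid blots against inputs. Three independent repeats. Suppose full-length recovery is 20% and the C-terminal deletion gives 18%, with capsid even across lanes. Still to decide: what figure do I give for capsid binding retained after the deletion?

I'll go through what each component touches. The Tris, salt and Triton are mild and should leave the proteins soluble. They also preserve cellular RNA, which both DDX3X and the very basic capsid bind, so RNA could bridge them. That matters for claiming direct contact, and a nuclease-treated sample would address it.

The HA tag is only there for detection, but it comes with His6. The nickel beads are meant to catch His-tagged capsid, and they will catch every His6-HA-DDX3X construct by the same chemistry. Would the imidazole stop that? At 20 mM it discourages weakly binding host proteins while letting His6 proteins stay bound. Would capsid fill the beads? Ordinary agarose resin holds roughly tens of micrograms per microlitre, so 20 μg should leave plenty of room. Boiling then releases everything, however it was attached.

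Direct capture would have to be well below 18–20% of input for these numbers to reflect capsid binding, yet it could easily supply all of that recovery. The deletion keeps its N-terminal tag, so near-equal recovery is what I'd expect even if it had lost capsid binding entirely. Matched inputs and even capsid bands cannot reveal this.

I would give no figure for retained binding, because the apparent 90% most likely compares His-tag capture. I expect beads without capsid to recover similar amounts of both constructs. I'd remake the DDX3X constructs with HA alone, or capture capsid through a handle that DDX3X lacks, such as GST or biotin. Then I'd subtract each construct's no-capsid background and divide deletion recovery by full-length recovery.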